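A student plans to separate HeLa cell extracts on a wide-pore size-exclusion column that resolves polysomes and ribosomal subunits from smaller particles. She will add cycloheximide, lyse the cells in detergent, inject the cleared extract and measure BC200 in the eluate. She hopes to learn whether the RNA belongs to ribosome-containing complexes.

**1. Would late elution show that BC200 is free of ribosomes in cells?**

No. BC200 associates with ribosome-containing complexes yet runs apart from them in unfixed sucrose gradients. Her column also receives unfixed extract, so she should check whether fixation changes the elution.

**2. What should she try first, and how should she choose the conditions?**

She should expose intact cells to 0, 0.5, 1 and 2% formaldehyde for 10 minutes, quench with 100 mM glycine, and lyse with sonication. Reaching 2% matters, because retention in gradients keeps improving beyond conventional doses. After proteinase K digestion and RNA purification, she divides the BC200 in subunit and larger fractions by the total recovered. The right dose is the lowest that brings this near its maximum while preserving lysis yield, even if the peaks widen.

**3. What would make a shift convincing?**

An unrelated, similarly abundant cytoplasmic small RNA should still elute late. If it shifts equally, she should suspect bystanders and lower the dose. She can conclude association when aptamer-tagged BC200 also recovers ribosomal proteins from unfixed cells and the aptamer alone does not.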